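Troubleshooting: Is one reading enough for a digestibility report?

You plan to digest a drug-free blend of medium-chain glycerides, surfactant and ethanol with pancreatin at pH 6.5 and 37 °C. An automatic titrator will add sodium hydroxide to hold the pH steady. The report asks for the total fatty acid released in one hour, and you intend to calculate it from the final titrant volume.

Yes, the final total serves. Early samples matter when you are following aqueous drug. In a lipid-rich, medium-chain blend, for example, the decyl phenylalanine ester salt of tolfenamic acid leaves the aqueous phase within minutes of enzyme addition and mostly returns by an hour, so the endpoint hides the dip.

Your blend contains no drug, and titration is cumulative, so acid released early still counts at the end. Multiply the blank-corrected titrant volume by its molarity, apply your normal correction for un-ionised fatty acid, and report that 60-minute total.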